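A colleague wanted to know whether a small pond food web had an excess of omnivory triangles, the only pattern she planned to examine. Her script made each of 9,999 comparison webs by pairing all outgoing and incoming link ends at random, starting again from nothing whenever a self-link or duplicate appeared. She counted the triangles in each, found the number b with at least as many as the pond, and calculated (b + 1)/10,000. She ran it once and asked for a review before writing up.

The analysis can be written up as it stands. A single run is a concern when comparison networks are produced by successive edge switches. Each then inherits much of its structure from the last, the sample can be far less varied than it should be, and several runs are needed to see whether the significance repeats.

Her webs inherit nothing from one another. Each is paired afresh, and invalid attempts are thrown away completely, so the accepted webs are independent, uniform draws with the right degrees. Her 9,999 webs really are 9,999 samples. Comparing chains or estimating autocorrelation would serve no purpose, and a new seed would bring only ordinary sampling error.

The remaining choices are sound too. She tested the number of triangles, which is what her question concerns. Her p-value comes directly from the simulated tail without assuming a bell curve, and one planned pattern needs no multiple-testing correction. She should state how the webs were generated, give the observed count divided by the random mean, and report her p-value, noting that 0.0001 is the smallest it could be.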